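Dear student,

A neuron's weak second response to concentrated sucrose looks like slow restocking of its vesicles. Yet sucrose can also raise the resistance between the recording pipette and the cell, shrinking the measured current even when restocking is complete.

Likewise, gut organoids that glow brighter with calcein seem worse at pumping dye out. Those from microbially colonized animals may simply have more of the esterases that make it fluorescent. The mechanisms differ, but either treatment could be altering the measurement itself. Now consider your project.

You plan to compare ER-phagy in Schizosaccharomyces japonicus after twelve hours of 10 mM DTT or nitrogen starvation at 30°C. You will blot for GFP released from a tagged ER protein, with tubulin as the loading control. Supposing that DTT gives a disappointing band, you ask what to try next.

Your signal also passes through a step exposed to the treatment. Vacuolar proteolysis is your pipette connection, or your esterase. DTT can inhibit it in budding yeast, so I suspect that your delivered reporter could stay intact, wrongly putting DTT below starvation.

Try a readout that needs no cleavage. Image GFP with a vacuole marker at matched times, divide background-corrected vacuolar fluorescence by whole-cell fluorescence, and subtract the untreated value. This estimate is unvalidated and pH-sensitive, but more delivery with less cleavage would suggest impaired digestion. Counting cargo-filled autophagosomes suits fusion-defective S. pombe, whereas budding yeast bypasses them under DTT, so start with imaging until you know your species' route.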